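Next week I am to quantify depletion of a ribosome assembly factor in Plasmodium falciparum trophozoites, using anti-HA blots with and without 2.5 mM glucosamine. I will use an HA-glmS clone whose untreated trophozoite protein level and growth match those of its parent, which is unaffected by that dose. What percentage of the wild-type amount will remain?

Can the untreated clone stand for wild type? That fails when the cassette shifts baseline expression, as it does at pfut, where protein more than doubles. My clone already matches its parent in protein and growth at the stage I need, and this dose leaves the parent alone. The within-line comparison therefore answers the question.

I'll harvest matched trophozoites, normalise HA to tubulin, divide treated by untreated and multiply by 100. That goes in the report as the percentage of wild-type protein remaining.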